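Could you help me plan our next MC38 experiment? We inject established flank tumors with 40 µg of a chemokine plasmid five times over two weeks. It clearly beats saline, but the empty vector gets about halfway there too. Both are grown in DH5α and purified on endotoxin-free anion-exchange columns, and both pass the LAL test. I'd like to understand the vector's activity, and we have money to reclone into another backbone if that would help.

Hold off on recloning. A passing LAL result leaves room for other bacterial immunostimulants, whose effects are easily blamed on CpG motifs. Triton X-114 extraction can remove most of such activity without altering the sequence.

1. With endotoxin-free reagents, prepare each plasmid at 0.8 mg/ml in TE, then add pH 5.2 sodium acetate to 0.3 M. Reserve some untreated vector.
2. Vortex in 0.03 volumes of TE-equilibrated Triton X-114. Allow 15 minutes on ice, then ten at 37°C.
3. Centrifuge at room temperature for two minutes at 400 × g and collect the top layer. Extract three times altogether.
4. Recover the DNA with 0.7 volumes of isopropanol, rinse with cold 70% ethanol and dissolve in TE.
5. Follow tumor growth with saline, reserved vector and extracted vector, at equal DNA dose and supercoiled fraction.

That last step matters because the evidence comes from one laboratory and the contaminant remains unidentified. If the delay disappears, keep your backbone and use extracted vector as your comparator. If it remains, pursue DNA sensing.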